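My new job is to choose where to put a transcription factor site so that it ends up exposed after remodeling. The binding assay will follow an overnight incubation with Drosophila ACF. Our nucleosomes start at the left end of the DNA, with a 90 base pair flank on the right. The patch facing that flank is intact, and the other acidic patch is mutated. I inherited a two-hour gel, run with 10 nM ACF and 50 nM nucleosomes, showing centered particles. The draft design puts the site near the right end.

The design depends on the octamer staying centered, and this gel cannot tell me that. ACF moves it toward the intact patch, which here means rightward. With enzyme this scarce, it can linger in the middle for hours and then cover the proposed site overnight or over days.

Before ordering DNA, I will follow the existing substrate through the first hour and at 4, 17, 48 and 90 hours. I will also run 125 nM ACF, sampled from 15 seconds onward, to preview the destination. Wild-type and no-ATP tubes will stay out equally long. The multi-day estimate is rough, so I need our own timing.

I will trust a position once widely spaced late lanes, such as 17 and 90 hours, match each other and the high-ACF product. Then I will map it by histone-DNA cross-linking, because mobility cannot tell left from right. I must quantify free DNA too, since sliding off the end could release it and inflate binding.

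The site may belong on the left, with excess ACF in the assay. I will decide after mapping.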